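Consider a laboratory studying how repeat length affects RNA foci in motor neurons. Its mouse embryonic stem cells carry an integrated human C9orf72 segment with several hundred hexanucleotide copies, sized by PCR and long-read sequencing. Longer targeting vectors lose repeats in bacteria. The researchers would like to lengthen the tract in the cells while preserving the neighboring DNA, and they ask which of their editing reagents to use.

A nickase is the natural choice for preserving flanks. It can fail at the FXN and TCF4 triplets, where expansion calls for a double-strand break from wild-type Cas9. This tract, however, is the C9orf72 hexanucleotide, where nicking favors gains over losses and cutting often causes contractions and deletions.

Proceed with the D10A nickase and one guide beside the repeat. Screen colonies by PCR against parental DNA, then confirm length and flanks by sequencing. Experience varies among laboratories, so verify on an initial plate that longer alleles appear.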